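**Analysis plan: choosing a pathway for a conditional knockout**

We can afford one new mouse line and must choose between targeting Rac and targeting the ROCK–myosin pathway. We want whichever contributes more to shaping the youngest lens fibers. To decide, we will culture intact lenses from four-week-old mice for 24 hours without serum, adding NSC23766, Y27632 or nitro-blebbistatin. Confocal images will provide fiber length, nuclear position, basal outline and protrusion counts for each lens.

Our choice depends on controls that resemble normal tissue. In unsupplemented medium, equatorial fibers lose their hexagonal bases and grow extra, Rac-dependent protrusions. Rac inhibition could then look important simply because it removes something that culture created.

1. The main comparison will use M199 with 0.1% BSA and 1 ng/mL FGF2, which keeps the youngest fibers near normal and supports elongation. We will avoid explant doses of around 100 ng/mL, as even 5–25 ng/mL packs the tips more tightly.
2. We will use 100 µM NSC23766, 50 µM Y27632 and 40 µM nitro-blebbistatin. In this medium, fibers may look abnormal at the loosely defined limits of 200, 100 and 50 µM, respectively. Controls will receive water for the first two drugs and 0.2% DMSO for the third.
3. For protrusion counts, we will also run each drug and vehicle without FGF2. Even 1 ng/mL suppresses protrusions, including normal ones on slightly older fibers, and could hide a drug's effect.
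4. We will stain freshly fixed lenses with phalloidin alongside the cultures. Supplemented controls should match their smooth hexagonal bases at the fulcrum, and we will separately compare posterior lamellipodia in newly detached fibers. If spikes persist among the hexagons, we will first try fresh FGF2 stock or a higher dose before proceeding.
5. We will score coded images by zone, average within each lens, and estimate each drug's difference from its own vehicle in the same medium. We expect Y27632 and nitro-blebbistatin to shorten young fibers and shift their nuclei apically, and NSC23766 to do neither.
6. We will base the choice on the youngest fibers in supplemented medium. Fewer protrusions seen only without FGF2 will count as an effect on culture-induced protrusions. If both ROCK and myosin inhibition alter length and nuclear position while Rac inhibition leaves these fibers near normal, we will commission the ROCK–myosin line.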